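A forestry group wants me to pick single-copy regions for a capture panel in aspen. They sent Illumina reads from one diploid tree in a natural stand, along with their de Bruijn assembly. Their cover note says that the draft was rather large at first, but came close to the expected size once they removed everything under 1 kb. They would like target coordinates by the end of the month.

That drop in size bothers me. Aspen outcrosses, and at around 1% heterozygosity or above, an assembly can break into redundant allelic fragments, swelling by something like half even as true sequence goes missing. A length filter makes the total look respectable and restores nothing. I could also reject good single-copy targets because they appear twice.

So I'll ask for the unfiltered file and test it against the reads. The k-mer spectrum will give me haploid size and heterozygosity. After mapping and duplicate removal, I'll call SNPs and work out SNPs per base and depth, both overall and for each candidate. My yardstick for depth is aligned bases over haploid size. Shallow regions with few SNPs suggest split alleles, each attracting its own reads. Deep regions crowded with SNPs suggest merged paralogs, which would make poor targets. The two errors can cancel in total length, so the local check matters even if the size looks right.

If the draft is inflated, I'll rerun with adjacent k-mer settings, since a single step can separate failure from success. I know of no safe settings for aspen, so every rerun gets the same test.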